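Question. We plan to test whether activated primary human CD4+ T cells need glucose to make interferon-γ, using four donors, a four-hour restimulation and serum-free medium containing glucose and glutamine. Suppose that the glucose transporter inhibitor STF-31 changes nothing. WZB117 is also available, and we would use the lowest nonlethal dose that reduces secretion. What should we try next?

Model answer. Switching drugs would still credit one target with everything a blocker does. If the blocker also weakens another process supporting the response, that credit is inflated. In neurons, T-type calcium channel blockers also shrink the voltage spike that opens other channels, probably exaggerating their target's share of calcium entry.

Here the other process is respiration, whose loss could pass for glucose dependence. WZB117 can lower oxygen consumption from 1 µM, probably off-target, yet fully blocks glycolysis only near 100 µM. A low, nonlethal dose therefore need not be selective.

Laboratories disagree, so check first. Give vehicle or 1–100 µM drug in glucose-free medium with glutamine, follow oxygen consumption for 25 minutes, then add 1 g/L glucose and measure the rise in acidification. Accept only a dose that strongly inhibits this rise while sparing respiration and viability, and recheck it at four hours. There may be none, in which case withdraw glucose and add it back.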